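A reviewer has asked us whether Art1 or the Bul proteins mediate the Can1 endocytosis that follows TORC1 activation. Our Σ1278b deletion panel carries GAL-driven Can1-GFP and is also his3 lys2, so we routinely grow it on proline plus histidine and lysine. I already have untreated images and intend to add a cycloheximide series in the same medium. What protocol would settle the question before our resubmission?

Your medium needs two changes. Most importantly, replace proline with 10 mM ammonium sulfate, buffered to pH 6.1. Despite its attractively quiet TORC1 baseline, proline permits cycloheximide-induced uptake without either candidate, leaving the reviewer's question unanswered. That observation is not extensively tested, so check your triple mutant on both sources.

Next, restore HIS3 and LYS2 and drop both supplements. Keep arginine out too. Its transport uncovers Can1's Art1 recognition site, and histidine and lysine may act similarly.

Induce the repaired strains with galactose and chase with 3% glucose for an hour. Image after three hours of 50 µg/mL cycloheximide, alongside fresh untreated controls. Calculate mean plasma membrane fluorescence over mean intracellular fluorescence. The decline should survive ART1 deletion and essentially disappear when BUL1 and BUL2 are deleted. Support this with a 30-minute blot for ubiquitin conjugates and a rapamycin-sensitive Npr1 shift.

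If the reviewer insists on your original nitrogen source, add ammonium in place of cycloheximide. Use ypt6Δ derivatives, since recycling would otherwise hide most of that Bul-dependent response.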